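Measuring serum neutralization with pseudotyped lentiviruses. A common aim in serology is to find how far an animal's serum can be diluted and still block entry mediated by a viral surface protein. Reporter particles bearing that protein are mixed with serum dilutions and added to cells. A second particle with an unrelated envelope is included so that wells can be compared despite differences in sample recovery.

Convention gives the second particle a VSV-G envelope and assumes that serum ignores it, but that assumption can fail. Sera from influenza-infected ferrets reportedly inhibit VSV-G lentivirus and spare its RdPro-enveloped counterpart, whereas sera from protein-vaccinated mice reportedly inhibit neither. Species, infection history and sample preparation are all possible explanations.

The consequence is arithmetical. Apparent infectivity equals the surviving fraction of test virus divided by the surviving fraction of control, so any loss of control conceals neutralization.

The control should therefore be tested first. Titrate two or three sera, prepared as for the experiment, against it in duplicate on one plate, from the highest intended concentration, with no-serum wells for comparison. A flat curve at the no-serum level qualifies it. A falling curve calls for testing the other envelope, and if both fall, cell viability needs checking and neither should be used. Repeat this for each new species, source or treatment, including human sera, which could go either way.

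Begin with the more easily produced VSV-G for mice and with RdPro for ferrets, and adopt the envelope whose curve stays flat.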